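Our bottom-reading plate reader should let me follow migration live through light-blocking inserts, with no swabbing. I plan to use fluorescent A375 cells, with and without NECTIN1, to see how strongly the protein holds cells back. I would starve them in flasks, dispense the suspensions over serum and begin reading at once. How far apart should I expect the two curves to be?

They should lie close together. Freshly seeded A375 controls cross about as readily as NECTIN1 knockouts, and changing the detector won't alter that. To see the controls lag, I need both high density and time on the membrane before the gradient begins.

I'll load 40,000 cells per 6.5 mm insert with 8 µm pores and allow 12 hours without serum, IGF1 or insulin. After checking a spare control for junctions, I'll take a baseline reading to subtract early crossers, move the inserts over serum and record for 6 hours.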